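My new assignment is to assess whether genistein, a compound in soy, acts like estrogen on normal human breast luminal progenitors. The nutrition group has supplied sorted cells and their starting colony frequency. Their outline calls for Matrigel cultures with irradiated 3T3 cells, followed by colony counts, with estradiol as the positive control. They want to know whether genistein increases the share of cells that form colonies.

I need a quiet baseline to detect a possibly weak estrogen. The 3T3 cells would spoil that, because they raise progenitor frequency on their own. Even estradiol's approximate doubling can dwindle to a slight increase, so I could wrongly call genistein inactive.

I'll put 50,000 progenitors alone in each 96-well gel, which should be dense enough to maintain them, and avoid phenol red. After a week's establishment, I'll remove pituitary extract and give a week of vehicle, 10 nM estradiol or genistein, with and without 500 nM fulvestrant. Then I'll replate on feeders and compare colonies per epithelial cell plated.

Spare hormone-deprived gels will provide PGR, GREB1, H19 and ESR1 readings at 24 hours, and I may add treatment day seven. Estradiol tends to induce PGR, but this varies between groups, so I won't write off cells merely for unmoved PGR and TFF1.

The estradiol evidence is limited and mixed across labs, and it doesn't establish conditions for genistein. My pilot must first show that vehicle stays near input and estradiol clearly exceeds it.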